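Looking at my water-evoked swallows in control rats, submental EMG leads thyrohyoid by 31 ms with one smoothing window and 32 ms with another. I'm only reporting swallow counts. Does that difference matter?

No, it doesn't matter. Changing the smoothing window slightly shifts where each envelope crosses threshold, so a 1 ms difference in a lead of about 30 ms is expected. The order of activation is the same either way, and the lag doesn't enter into your counts.

Smoothing would only affect counts if it merged closely spaced swallows, split one burst into two or pushed small bursts below threshold. If both windows give essentially the same totals on a recording with rapid swallowing, that's settled too. Pick one, use it for every animal and state it in the methods.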